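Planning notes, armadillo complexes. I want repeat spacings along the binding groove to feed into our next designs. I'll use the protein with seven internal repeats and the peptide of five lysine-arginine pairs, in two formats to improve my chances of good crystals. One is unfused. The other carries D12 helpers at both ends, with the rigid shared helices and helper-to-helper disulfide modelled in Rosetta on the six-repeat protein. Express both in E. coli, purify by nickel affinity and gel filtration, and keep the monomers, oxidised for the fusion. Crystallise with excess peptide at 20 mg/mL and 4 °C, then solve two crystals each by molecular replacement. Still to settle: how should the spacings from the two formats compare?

Suppose the spacings mislead the next designs despite clean monomer peaks and well-refined structures. Working backwards leads to a step that neither checks: the ring was modelled around six internal repeats, but is being built around seven.

An extra armadillo repeat adds roughly 10 Å along the solenoid and about 30 degrees of rotation. Rigid shared helices transmit that change to the helpers, probably displacing the cysteines by a nanometre or more, whereas a disulfide tolerates only an ångström or two. The ring must then stay open, link to another molecule, or close by deforming. Keeping oxidised monomers removes the linked molecules but can select the strained ones. The junctions may absorb some of the mismatch, yet even a few ångströms spread across the repeats would shift each spacing by tenths of an ångström, enough to matter when matching a peptide over several repeats. A second crystal would reproduce the same distortion.

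The unfused protein has its own risk, since lattice contacts can bend it or shift the peptide. That depends on packing and can be checked in different crystal forms, whereas ring strain would accompany every closed molecule.

The two formats should therefore not be expected to agree. A closed seven-repeat fusion will probably show altered curvature and spacings, in a direction that requires modelling, and it may fail to close at all. Remodel the junctions and disulfide for seven repeats, or compare both formats with six, and confirm closure directly. Until then, use the unfused spacings provisionally and do not pool the two sets.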